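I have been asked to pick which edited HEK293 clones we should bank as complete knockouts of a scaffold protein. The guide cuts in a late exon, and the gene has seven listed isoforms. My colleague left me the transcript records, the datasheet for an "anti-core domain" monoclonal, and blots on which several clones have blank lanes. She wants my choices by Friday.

A blank lane only speaks for proteins this antibody recognizes. If its immunogen continues past the core into a spliced tail, I could bank a clone that still makes an invisible isoform.

I'll translate the seven transcripts, merge duplicates and compare every distinct protein with the whole immunogen. Full matches should bind, while partial matches stay undecided, even with an intact core. I'll express those with tags and check whether the monoclonal sees each tagged band. If it misses any, I'll reblot with an antibody covering them before choosing clones.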